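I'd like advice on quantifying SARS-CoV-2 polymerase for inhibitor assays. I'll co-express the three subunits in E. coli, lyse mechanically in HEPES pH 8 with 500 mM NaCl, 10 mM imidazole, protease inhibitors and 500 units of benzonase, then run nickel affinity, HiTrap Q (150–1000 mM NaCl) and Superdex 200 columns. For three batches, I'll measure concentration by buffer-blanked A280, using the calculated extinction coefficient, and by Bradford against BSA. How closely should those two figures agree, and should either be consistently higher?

The first thing I'd consider is nucleic acid carryover, since your polymerase binds RNA and benzonase is strongly inhibited at 500 mM NaCl. As a rough estimate, just 1% RNA by mass would raise A280 by 10% while barely affecting Bradford. However, that salt also weakens RNA binding during nickel capture, the Q gradient generally retains long nucleic acids beyond the protein, and gel filtration removes small fragments. A twofold discrepancy would require roughly 10% RNA to survive all three columns, which is unlikely if you pool the main peaks.

Bradford has its own bias, because dye response depends on composition and BSA responds more strongly than many proteins. That could make your figure somewhat low, but nsp12, nsp7 and nsp8 are not unusual enough to suggest a severalfold error. The complex also has plenty of tryptophan and tyrosine, so its calculated extinction coefficient should be good to roughly 5–10%.

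Subunit stoichiometry matters little to this comparison. Use one nsp12, one nsp7 and two nsp8, including tags, which gives roughly 160 kDa. Because nsp12 dominates both mass and absorbance, losing a small subunit changes absorbance per milligram by only a few percent, although it could affect activity much more.

I'd expect the two figures to agree within roughly 20–30%, with a similar ratio across your three batches. A280 may run modestly higher because of the BSA standard, but that direction isn't guaranteed. Use A280 for your inhibitor assays, remembering that it measures total rather than active enzyme, and keep Bradford as the cross-check. The same spectrum gives you A260/A280, which should be around 0.55–0.65. I'd only revisit the Q fractions if that exceeds about 0.7, particularly in a batch where A280 also runs well above Bradford.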